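A control with activity of its own distorts every effect measured against it. For example, fly neurons are often silenced with tetanus toxin, with an inactive form as the control. That form can itself blunt larval attraction to pheromones, perhaps through indirect toxicity, so normal behaviour is underestimated. Removing an agent's best-known activity may leave others.

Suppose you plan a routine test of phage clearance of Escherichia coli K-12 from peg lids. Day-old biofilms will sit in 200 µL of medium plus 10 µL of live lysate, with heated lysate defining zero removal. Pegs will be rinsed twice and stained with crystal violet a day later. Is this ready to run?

Zero is again being set by something disabled, and any remaining activity will shift the whole scale. Heated lysate corresponds to the inactive toxin, but here the error could flatter the treatment: extra growth on control pegs would be scored as clearance.

Heated phage stock can increase Shewanella biofilm, by an unknown route, which inflates removal and hides stimulation. Reports from other labs conflict, so amend the plan to check your strain.

1. Add pegs whose wells receive 10 µL of plain medium.
2. Dilute live and heated lysates identically.
3. Subtract blanks, and divide each lysate's mean by the medium mean.
4. Report heated lysate as a separate treatment, calling it neutral only if its ratio is close to one.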